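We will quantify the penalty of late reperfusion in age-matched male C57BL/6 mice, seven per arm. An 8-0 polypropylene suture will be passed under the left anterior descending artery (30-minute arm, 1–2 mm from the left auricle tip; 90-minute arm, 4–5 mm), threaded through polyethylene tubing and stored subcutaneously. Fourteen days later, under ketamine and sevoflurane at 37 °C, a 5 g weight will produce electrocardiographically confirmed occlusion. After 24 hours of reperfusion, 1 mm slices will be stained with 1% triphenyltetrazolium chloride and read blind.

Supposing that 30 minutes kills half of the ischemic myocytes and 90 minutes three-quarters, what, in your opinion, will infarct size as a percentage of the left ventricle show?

My first instinct is to expect infarcts 1.5 times larger after 90 minutes. But infarct as a percentage of the left ventricle is the fraction killed multiplied by the fraction made ischemic. If I imagine getting the wrong answer despite convincing ECG changes, steady temperature and blinded reading, that second term is where I would look. The ECG confirms ischemia without measuring its extent, and tetrazolium stains salvaged and never-ischemic muscle alike.

Could the ischemic territories differ enough to matter? Ordinary variation in hand placement would mostly add scatter, but here the position differs systematically between arms. A mouse left ventricle is only about 7–8 mm long. A suture 1–2 mm below the auricle cuts off much of the anterior wall and apex, roughly 40–50% of the ventricle. At 4–5 mm, it lies beyond most branches and probably cuts off only about 10–20%.

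Half of the first territory gives an infarct of roughly 20–25%, while three-quarters of the second gives roughly 8–15%. The arms would tie if the distal territory were two-thirds of the proximal one. Branching varies between mice, but I expect the average to fall well below that.

So I expect the 90-minute arm to show smaller infarcts, perhaps half the size, falsely suggesting that late reperfusion is beneficial. I would place every suture at the same level, 1–2 mm below the auricle, and randomise to duration afterwards. At harvest, I would re-occlude and perfuse Evans blue before tetrazolium staining, then report infarct as a percentage of the area at risk. That should recover the supposed 50% versus 75%.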